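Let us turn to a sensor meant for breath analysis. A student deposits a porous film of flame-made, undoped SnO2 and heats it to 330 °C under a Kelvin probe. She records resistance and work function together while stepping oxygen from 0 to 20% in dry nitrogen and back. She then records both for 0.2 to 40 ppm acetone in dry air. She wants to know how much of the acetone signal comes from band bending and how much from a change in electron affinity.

Can her oxygen data serve as the ruler for band bending? On flame-made, undoped γ-WO3, we could not assume so. There, resistance and work function can trace a non-monotonic curve, possibly because oxygen adsorbs as molecules and alters surface dipoles, and the analyte's own slope becomes the better guide. But her film is SnO2. At this temperature in dry gas, it responds to oxygen through classical band bending, so we go ahead with the ordinary calibration.

Start with the bookkeeping: Δφ = qΔVs + Δχ + Δ(Ec − EF). The three terms are band bending, electron affinity and the bulk Fermi position. Provided the bulk stays unchanged, the last one drops out.

First, convert the settled probe readings to work function changes, minding the instrument's sign convention. Plot R and φ against oxygen, and confirm, as for any calibration, that both rise and then retrace their steps.

Second, fit a straight line to ln R against φ. Its slope is 1/(m_ref·kT), and kT is 52 meV here, so you now have m_ref. A value near one is consistent with transport controlled by depletion layers, with about 120 meV for each decade of resistance.

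Third, refer every acetone reading to the dry-air baseline. The band-bending share is qΔVs = m_ref·kT·ln(R/R_air).

Fourth, subtract that share from the measured shift, giving Δχ = Δφ − qΔVs. Suppose m_ref is one and the resistance falls tenfold. Band bending then accounts for a drop of 120 meV, and whatever remains belongs to affinity.

Finally, compare that remainder with the probe's noise and the uncertainty of the line, and check that the baseline recovers in clean air. If the remainder lies within the uncertainty, she reports that band bending is enough to explain the response. If it stands clear, she reports an affinity change of that size.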